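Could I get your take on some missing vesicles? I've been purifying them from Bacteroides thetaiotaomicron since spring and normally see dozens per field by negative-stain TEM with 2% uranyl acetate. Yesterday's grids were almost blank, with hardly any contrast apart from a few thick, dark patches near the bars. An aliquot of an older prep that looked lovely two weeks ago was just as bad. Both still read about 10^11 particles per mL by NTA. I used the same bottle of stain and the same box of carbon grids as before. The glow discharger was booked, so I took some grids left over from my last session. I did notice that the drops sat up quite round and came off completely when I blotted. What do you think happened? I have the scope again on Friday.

Your leftover grids had almost certainly turned hydrophobic again. The effect of glow discharge fades over hours, and round drops that blot away completely are the classic sign. Neither vesicles nor stain stay on that surface, leaving blank carbon with a few thick deposits by the bars. With the older prep failing too and the NTA counts unchanged, your vesicles are very likely fine.

For Friday, book the discharger just before you stain. Treat the grids carbon side up with your usual settings, or about 15 to 25 mA for 30 to 60 seconds, and use them within half an hour. Apply 3 to 5 µL of sample for a minute, blot from the edge, and rinse briefly on two drops of water, especially if your buffer contains phosphate. Touch the grid to one drop of uranyl acetate, hold it on a second for 30 to 60 seconds, then blot to leave a thin film and air dry.

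You can confirm the cause without the microscope by putting a few microliters of water on a leftover grid and a freshly discharged one. It should bead on the first and spread on the second. If it beads on both, check that the plasma is actually glowing, repeat the treatment, and then try another box.

If the discharger is taken again, a brief, gentle run in a plasma cleaner will do. You can also float grids on 1% Alcian blue or 0.01% poly-L-lysine for a few minutes and rinse well with water, though the background may be higher. Should the grids wet properly but still lack contrast, blot less and try fresh, filtered stain. If the stain looks good but vesicles are sparse, extend adsorption to five minutes.

Stained grids keep well in a dry box, so you can make them whenever the discharger is free before Friday. Include the older prep as your positive control and look at it first.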